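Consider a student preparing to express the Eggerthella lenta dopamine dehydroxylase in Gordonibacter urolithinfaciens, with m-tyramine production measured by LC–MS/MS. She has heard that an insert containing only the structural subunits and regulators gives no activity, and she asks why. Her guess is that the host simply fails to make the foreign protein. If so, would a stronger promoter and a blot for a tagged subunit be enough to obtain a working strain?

The short insert is indeed inactive. The enzyme requires accessory genes for which G. urolithinfaciens provides no functional substitute, and removing any single gene from dadhD through dadhH eliminates the reaction. Among these are a hypothetical gene and one encoding a helicase domain, neither an obvious choice from its annotation.

What the five genes do is less certain. They probably contribute to expression, maturation of the enzyme and electron transfer. Failure to make the protein cannot be the whole explanation, because the enzyme is still produced when most of them are removed one at a time. A band on a blot can therefore come from an inactive strain, and a stronger promoter supplies none of the missing genes.

The remedy works even though the mechanism is unsettled. Transferring the enzyme with its own accessory set gives activity in this host, whereas the catechin enzyme's set does not serve. The student should accordingly clone dadhA–I with dadR and dadS, and judge the strain by the m-tyramine it forms, using the donor as her positive control and the empty vector as her negative control.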